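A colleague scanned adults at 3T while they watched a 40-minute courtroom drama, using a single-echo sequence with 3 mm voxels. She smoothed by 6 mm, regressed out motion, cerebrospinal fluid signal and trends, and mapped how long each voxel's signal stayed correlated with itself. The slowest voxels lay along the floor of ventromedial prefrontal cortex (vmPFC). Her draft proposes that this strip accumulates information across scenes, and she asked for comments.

The strip lies just above the sinuses, so signal quality needs checking first. In smoothed data, poor signal there appears to act as slow noise, which lengthens autocorrelation even after routine denoising. It could explain as much as half the variance in her map.

She should compute each voxel's temporal signal-to-noise ratio (tSNR) as its mean, taken before denoising removes it, divided by its temporal standard deviation. Next she should plot decay time against tSNR, regress decay time on tSNR across vmPFC voxels, and keep the residuals. She should repeat this separately in an independent dataset, preferably from another scanner, and correlate the two residual maps.

If the strip stays slow in both, she has reproducible structure beyond tSNR, although artifacts tied to anatomy can also replicate. She should also test whether vmPFC outlasts visual cortex among voxels matched on tSNR, trusting that ordering more than the seconds.

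Findings on this relationship are mixed across labs, so her own scatterplot belongs in the paper, whichever way it slopes.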